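On a quick reading, I'd have taken a nearly empty plate as proof of good containment. But E. coli that escape their engineered dependence on a cell-wall ingredient can fail to grow on ordinary agar, probably because their weak walls burst. A protective medium reveals more of them.

What I take from this is that a count can require two successes while I credit it with measuring one.

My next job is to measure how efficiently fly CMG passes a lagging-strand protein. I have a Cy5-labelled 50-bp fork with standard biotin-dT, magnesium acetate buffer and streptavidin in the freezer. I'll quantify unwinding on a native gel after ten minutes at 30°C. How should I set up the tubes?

My band needs two successes as well, loading and passage, and a shortfall in the first would be blamed on the second. Passage is my escape event, and loading is my survival on agar. On this fork, attaching the protein beforehand can cost about half the product, probably because it crowds the arriving helicase. I'd report a barrier to movement that isn't there.

The bacteria need a kinder medium, whereas I need a different order. I'll incubate 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C. Next comes the roadblock, for long enough to saturate a pilot gel shift, and then 2.5 mM ATP with excess free biotin.

One thing the analogy couldn't tell me is that streptavidin stays on biotin-dT in single strands but dissociates in duplex. I'll order traptavidin and test its retention on the duplex fork, with free biotin and no helicase, for ten minutes at 30°C.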